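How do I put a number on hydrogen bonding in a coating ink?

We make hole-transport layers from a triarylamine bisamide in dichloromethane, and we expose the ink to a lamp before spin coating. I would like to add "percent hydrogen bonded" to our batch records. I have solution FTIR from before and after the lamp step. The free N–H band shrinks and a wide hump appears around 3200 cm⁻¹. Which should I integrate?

A few percent of triarylamine radical cations can change the spectra of several times as many molecules, apparently by forming mixed-valence aggregates with neutral ones. Your lamp probably makes these species, which drain free N–H and absorb near 3200 and 1566 cm⁻¹. So don't count the hump as bonding.

Integrate the free band near 3433 cm⁻¹ and calculate 1 − A/(cℓε), from its area, total concentration, path length and the integrated molar absorptivity of fully dissociated neutral compound. Record the value just before the lamp as an estimate, and label the later one "at most". List radical content beside it, measured promptly by EPR against TEMPO. Subtracting that content would leave the affected neutral molecules uncorrected.

These assignments come from very few compounds, so check your bisamide by following N–H loss, 1566 cm⁻¹, 820 nm and EPR over time. Matching curves mean oxidation may explain the loss. To credit the lamp with hydrogen-bonded assembly, you need growth at 3290 and 1655 cm⁻¹ beyond identically aged dark ink, plus structural support such as scattering.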